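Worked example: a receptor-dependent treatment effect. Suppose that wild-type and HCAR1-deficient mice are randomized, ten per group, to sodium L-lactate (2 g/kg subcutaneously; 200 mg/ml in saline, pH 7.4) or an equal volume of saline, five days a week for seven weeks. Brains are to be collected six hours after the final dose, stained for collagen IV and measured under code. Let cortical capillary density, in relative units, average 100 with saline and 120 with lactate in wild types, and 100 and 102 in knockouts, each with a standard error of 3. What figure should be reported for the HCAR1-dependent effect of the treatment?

It helps to size the dose before doing the subtraction. Sodium lactate at 2 g/kg is about 18 mmol/kg, delivered in 10 ml/kg, or 0.25 ml for a 25 g mouse. Even with absorption competing against rapid clearance, that should raise blood lactate to roughly 10 mM or more for a while, enough to engage a receptor that responds in the low millimolar range. Lactate will be back near baseline well before your six-hour collection, but capillaries built over seven weeks will persist, so that delay loses nothing important.

The solution is about 1.8 M, over ten times the osmolarity of saline, so your control does not match its sodium load, osmotic effect or the alkalinization that follows lactate metabolism. Those could affect vessels independently of HCAR1. However, the knockouts receive the same load and gain only 2 units, and that shared response is subtracted. To explain the result, a nonspecific effect would have to be about ten times larger in wild types, and nothing here suggests that.

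I would also consider whether the last dose shrinks the tissue and crowds the vessels. A 20% rise in profiles per area would need roughly 9% linear shrinkage, persisting after six hours of drinking and excretion, and occurring almost only in wild types. That is implausible. The equal saline means likewise give no hint that knockouts start nearer a ceiling.

Report the genotype-by-treatment interaction: (120 − 100) − (102 − 100) = 18 relative units, or 18% of control density. With four independent means, its standard error is √(4 × 3²) = 6, giving a 95% confidence interval of about 6 to 30 and a p value near 0.005. This is about 90% of the wild-type response, although that fraction is imprecise, so 18 ± 6 is the figure to lead with.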